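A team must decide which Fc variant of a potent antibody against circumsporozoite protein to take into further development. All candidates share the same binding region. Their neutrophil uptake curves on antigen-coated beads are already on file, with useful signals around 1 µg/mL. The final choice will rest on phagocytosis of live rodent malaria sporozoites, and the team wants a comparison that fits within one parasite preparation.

An uptake signal arises when bound IgG clusters enough neutrophil Fc receptors. The dose required therefore depends on the target. A sporozoite's dense, repetitive coat may achieve this more easily than bead-coupled protein. That explanation is unproven, but a few ng/mL can suffice on parasites when beads need roughly a hundred times more. Bead doses could thus saturate every variant and conceal the best. Compare candidates across six fivefold dilutions starting at 125 ng/mL. Because this window is provisional, confirm that uptake falls toward the no-antibody background before choosing a winner.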